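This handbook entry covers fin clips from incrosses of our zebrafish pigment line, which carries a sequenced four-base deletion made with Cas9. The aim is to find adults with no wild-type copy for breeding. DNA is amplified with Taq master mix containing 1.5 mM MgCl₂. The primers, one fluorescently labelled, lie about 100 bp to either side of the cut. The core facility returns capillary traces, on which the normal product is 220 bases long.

1. Confirm the primer positions on the map. Small indels cause false wild-type calls when an assay depends on a primer failing to extend over the edit, because Taq can tolerate the mismatch. Such assays need annealing temperature and magnesium tested on known mutants, as labs report mixed success with heat alone. Our primers flank the edit and are meant to copy both alleles, so that tuning is unnecessary.

2. Run the normal program in the normal mix. The genotype comes from product length, and reducing magnesium would only risk weak peaks.

3. Include wild-type DNA, a known heterozygote and water. The heterozygote checks that the instrument resolves four bases, and the water reveals contamination.

4. Score against those controls. A lone peak at 220 is wild type, peaks at 216 and 220 indicate a heterozygote, and a lone peak at 216 indicates a homozygous mutant.

5. Repeat blank or overloaded traces, because neither supports a call. Move the homozygous fish to the breeding tanks.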